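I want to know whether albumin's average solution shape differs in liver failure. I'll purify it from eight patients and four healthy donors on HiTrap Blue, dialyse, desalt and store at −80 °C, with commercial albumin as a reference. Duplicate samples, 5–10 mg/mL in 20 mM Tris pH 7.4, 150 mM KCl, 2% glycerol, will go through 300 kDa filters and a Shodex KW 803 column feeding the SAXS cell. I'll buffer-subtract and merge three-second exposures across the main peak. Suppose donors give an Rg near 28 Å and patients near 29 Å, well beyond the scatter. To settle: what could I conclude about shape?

Albumin forms dimers, and at about 133 kDa they will pass a 300 kDa filter. That deserves a moment because scattering favours larger particles. Taking a dimer Rg of roughly 40 Å, about 4% dimer by mass in the analysed frames would lift 28 Å to 29 Å.

However, that dimer would have to elute with the monomer, and the KW 803 separates them immediately before the beam. Aggregates and stable dimers, including any formed during freezing, come off earlier. Rapidly reversible association is weak for albumin in 150 mM salt at these concentrations, especially after dilution on the column. Any dimer tail would show as a raised Rg on the leading edge, outside the plateau I would normally merge. Self-association is therefore an unlikely explanation for a consistent difference across the main peak.

I could conclude that purified monomeric albumin from these patients is, on average, slightly more extended than donor albumin in this buffer. The increase in Rg is about 3.6%, which fits a modest opening or loosening of the domain arrangement and is far too small for wholesale unfolding. The commercial sample will show how closely my donor preparations match standard albumin.

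Because Rg is an average, it won't say whether every molecule opens a little or a minority opens more, which domains move, or whether oxidation or bound ligands are responsible. My conclusion would be a small but real shift towards a less compact shape.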